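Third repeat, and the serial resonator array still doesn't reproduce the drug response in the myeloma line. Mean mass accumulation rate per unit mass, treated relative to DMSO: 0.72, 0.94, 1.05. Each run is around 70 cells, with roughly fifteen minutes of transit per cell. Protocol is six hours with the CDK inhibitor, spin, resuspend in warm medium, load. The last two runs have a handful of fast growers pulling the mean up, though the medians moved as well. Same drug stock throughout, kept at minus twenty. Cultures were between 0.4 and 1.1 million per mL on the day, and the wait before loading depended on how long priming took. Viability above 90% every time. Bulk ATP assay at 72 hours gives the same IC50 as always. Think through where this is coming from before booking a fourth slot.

The likeliest cause is that the drug is washing out before the measurement. As written, the protocol resuspends cells in plain medium and leaves them for a variable time, so a reversible CDK inhibitor could lose its effect during priming and the run itself. That would move the medians while leaving the 72 hour IC50, measured under continuous exposure, unchanged. The fix is to keep drug or matched DMSO in the resuspension and running media, and to finish priming before harvesting.

Culture density comes second. Cells at 1.1 million per mL may already be slowing, which lowers the DMSO rate and compresses the ratio, and fresh medium may then give both arms a growth spurt. Seeding at about 0.3 million per mL the day before and measuring in the cells' own conditioned medium deals with both.

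Third is measurement noise, since fifteen minutes captures only about 1% growth. The fast growers could be doublets or peaks mismatched between cantilevers, so their raw traces need inspecting, with the same exclusion rules applied to both arms. They can't explain the shifted medians alone. Degraded stock is unlikely provided the recent ATP assays used it.

The existing data may separate these. Treated rates that climb with time since resuspension, or a weaker effect after longer waits, point to washout. Low absolute DMSO rates on the dense days point to the culture. Bootstrapped intervals on each ratio will show whether 0.72 really differs from the other two.

Before booking, it is worth running a bench washout. Treat for six hours, then sample at 0, 30, 60 and 120 minutes with and without drug, and read phospho-Rb or RNA polymerase II Ser2 phosphorylation, depending on the target. Quick recovery justifies a fourth slot with drug throughout, fixed timing and DMSO measured before and after. If the target stays inhibited and growth still doesn't fall, six hours may be too early, particularly for CDK4/6, and 16 to 24 hours is the next thing to try.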